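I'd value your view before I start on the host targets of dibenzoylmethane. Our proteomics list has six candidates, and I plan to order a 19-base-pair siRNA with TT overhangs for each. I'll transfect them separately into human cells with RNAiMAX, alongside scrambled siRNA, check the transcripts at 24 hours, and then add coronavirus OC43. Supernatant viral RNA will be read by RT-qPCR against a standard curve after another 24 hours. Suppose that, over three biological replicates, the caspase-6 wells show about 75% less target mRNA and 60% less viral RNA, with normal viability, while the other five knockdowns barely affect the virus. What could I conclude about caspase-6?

I'd first ask whether the knockdown reaches the protein. A 75% fall in mRNA is substantial, but existing procaspase-6 may linger at 24 hours. That would tend to understate a real dependence, so it cannot explain away the fall in virus. It matters more for the other five candidates, where residual protein could hide a role.

Next I'd ask whether the wells simply contain fewer productive cells. Explaining a 60% drop that way would take a large loss, which normal viability argues against, provided the assay reflects cell number. A general response to transfection also seems unlikely, since the scrambled control and five other duplexes share the lipid and RNA format.

The doubt I can't remove is an effect of this particular sequence. Its seed region could repress other transcripts, and a 2.5-fold change in viral RNA is within reach of such effects. Repeating the same duplex would reproduce them, and the other sequences don't control for them. Still, caspase-6 was nominated independently by proteomics, and a protease able to cleave coronavirus nucleocapsid protein is a plausible host factor, so I'd favour an on-target explanation without treating it as proven.

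I'd conclude that this siRNA reduces extracellular OC43 RNA without evident toxicity, giving provisional evidence that caspase-6 supports virus production in these cells. It is the candidate to pursue. Before naming it firmly as a host factor, I'd confirm protein loss by immunoblot and reproduce the effect with two non-overlapping siRNAs, which you could order now, or rescue it with siRNA-resistant caspase-6. Whether dibenzoylmethane acts through caspase-6 is a separate question, needing evidence of target engagement and a test of the compound in depleted cells.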